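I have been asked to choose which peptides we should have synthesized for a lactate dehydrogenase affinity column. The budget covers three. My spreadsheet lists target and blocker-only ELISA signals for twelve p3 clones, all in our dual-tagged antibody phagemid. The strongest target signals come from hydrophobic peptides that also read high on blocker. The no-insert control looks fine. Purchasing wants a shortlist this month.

Most people would rank by target-to-blocker ratio, but that could cost me our best ligand. Hydrophobic peptides can acquire background in combination with the long tagged linker, which my column will never contain. The no-insert control cannot reveal this.

Before ordering, I will reconnect those peptides to p3 through just three alanines, dropping the tags and amber codon. I will titrate both formats and their empty vectors, matched for virions, on target and blocker. Peptides that shed background but still bind remain eligible. The precedent is slim, so I will also confirm selectivity on resin.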